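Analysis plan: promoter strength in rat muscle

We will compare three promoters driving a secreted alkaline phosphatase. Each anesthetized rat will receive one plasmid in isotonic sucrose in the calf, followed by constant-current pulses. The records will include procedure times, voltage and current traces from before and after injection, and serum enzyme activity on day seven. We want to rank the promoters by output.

Pulse each rat immediately after injection, or timing could masquerade as promoter strength. Sucrose strengthens the field by lowering conductance, but in mouse muscle about 40% of that drop disappears within one minute and all of it by five, even with large volumes. A minute's wait can halve expression.

Calculate G = I/V and report the approximate relative field, G_baseline/G_pulse, beside each delay. Treat ratios of one or less as no gain. Rat timing is uncertain, so first check conductance and expression at zero, one and five minutes in separate muscles.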